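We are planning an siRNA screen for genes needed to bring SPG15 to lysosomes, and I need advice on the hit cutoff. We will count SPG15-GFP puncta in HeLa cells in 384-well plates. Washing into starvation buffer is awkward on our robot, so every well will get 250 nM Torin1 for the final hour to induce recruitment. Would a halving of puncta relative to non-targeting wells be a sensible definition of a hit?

Replace the Torin1 step first, or you will have almost no puncta to halve. Within an hour it pushes SPG15 off lysosomes, below fed levels. Starvation releases mTORC1 and increases recruitment, whereas the drug traps mTORC1 on lysosomes, possibly crowding SPG15 out.

Use an hour of starvation despite the washes. Run a pilot plate with fed, starved, Torin1-treated and starved RagC-knockdown wells, staining mTOR to confirm its location. Then set your cutoff between the starved control and the RagC floor, outside the scatter of the starved control wells.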